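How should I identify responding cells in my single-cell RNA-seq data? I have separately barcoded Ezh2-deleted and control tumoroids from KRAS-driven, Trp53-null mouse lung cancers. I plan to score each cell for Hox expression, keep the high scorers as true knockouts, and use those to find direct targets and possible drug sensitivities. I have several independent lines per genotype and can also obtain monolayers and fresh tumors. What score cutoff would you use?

Your cells grew as tumoroids, where Hox genes should be silent in both genotypes. Any cutoff would discard real knockouts and select mostly noise. Hox induction in this model belongs to monolayers. Null tumoroids lose most H3K27me3 peaks but retain those at Hox, Sox and Nkx promoters. Slower division might allow EZH1 to maintain them, though that is unproven. I would proceed as follows.

1. Assign genotype by sample barcode, and expect responses in lung-lineage genes such as Foxp2.
2. Confirm deletion through EZH2 protein and global H3K27me3 in each line.
3. Profile the monolayers and sorted tumor cells too, and measure cell cycle states. Sum counts by biological replicate and contrast genotypes within each system. Signatures can reverse direction between formats, so a pooled comparison can erase them.
4. Examine summed Hox counts before gene filtering. Call genes with essentially no counts unexpressed, and leave their fold changes uninterpreted.
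5. Map H3K27me3 in the tumoroids. Take genes upregulated in both tumoroids and sorted tumors, with log fold change above 0.5 and FDR below 0.05, and keep those whose peaks vanish or drop at least twofold. Many expression changes come without local loss of the mark, so RNA alone cannot identify direct targets.
6. Put EZH2 back. A methylation-dependent target should be repressed by the wild-type enzyme but not by a catalytically dead version.
7. Test drug ideas in 3D and in grafts. Monolayers can miss vulnerabilities such as BET inhibitor sensitivity. Match treatment durations so that exposure does not confound the comparison.

The Hox pattern is known from just one mouse model, and medium may contribute along with geometry, so let your own counts and map confirm it. Do not extend it to Eed or Suz12 deletion, which disables all PRC2, or to EZH2 inhibitors, which can strip more peaks than deletion.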